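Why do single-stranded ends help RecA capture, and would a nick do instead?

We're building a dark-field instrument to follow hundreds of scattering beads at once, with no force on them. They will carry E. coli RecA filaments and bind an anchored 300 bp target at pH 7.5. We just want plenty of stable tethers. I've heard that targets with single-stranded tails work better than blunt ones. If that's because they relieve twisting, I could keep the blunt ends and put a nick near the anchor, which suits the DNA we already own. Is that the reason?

Nobody has shown what the reason is. Tails might relieve torsion and make invasion easier. It is also possible that RecA anneals the invading strand to an exposed tail, so that the reaction never has to begin inside intact duplex. The capture is known to need RecA, homology and either ATP or ATPγS, but those requirements don't decide between the explanations.

A nick would therefore be a bet on one unproven mechanism, whereas the benefit of tails is established for targets of your size. At pH 6.5, a blunt target yields around a third of the stable tethers that a tailed one does. At 7.5, the informal experience is that it yields hardly any. Dark-field detection changes how you see the beads, while the reaction remains the same force-free one.

Since you want numbers of tethers and aren't asking how pairing starts within duplex, choose tails. Pair your 300-nucleotide anchor with a central 230-nucleotide outgoing strand, leaving 35 bases free on each side. Make the invading strand complementary to the entire anchor, and plan for roughly 10–20% of encounters to hold.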